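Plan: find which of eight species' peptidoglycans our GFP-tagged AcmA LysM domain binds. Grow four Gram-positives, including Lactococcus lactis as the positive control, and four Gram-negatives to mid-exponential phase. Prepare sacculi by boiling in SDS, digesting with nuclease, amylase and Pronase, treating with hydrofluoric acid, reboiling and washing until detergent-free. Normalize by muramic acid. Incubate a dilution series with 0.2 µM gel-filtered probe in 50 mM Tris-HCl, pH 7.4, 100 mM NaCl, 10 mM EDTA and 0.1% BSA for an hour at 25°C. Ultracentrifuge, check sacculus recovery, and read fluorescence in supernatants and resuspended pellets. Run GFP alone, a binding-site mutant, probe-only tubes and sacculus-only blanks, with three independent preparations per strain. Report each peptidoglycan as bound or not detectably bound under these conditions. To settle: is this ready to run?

LysM domains recognize the N-acetylglucosamine-containing backbone of peptidoglycan, so I first want to know whether each preparation will expose that backbone. Outer membranes, attached proteins and teichoic acids could all mask it and create false species differences. Here SDS removes membranes, Pronase removes proteins, including covalently attached lipoprotein, and hydrofluoric acid releases phosphodiester-linked wall polymers. Reboiling and thorough washing deal with leftover protease and detergent, which could otherwise damage the probe.

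Could the preparation alter the ligand itself? Hydrofluoric acid, used cold as is usual, largely preserves the glycan, although some modifications such as O-acetylation may be reduced during purification. That would matter for a claim about living cells, but this claim concerns purified material. The lactococcal control would also expose any general destruction of binding sites.

Thin Gram-negative sacculi pellet poorly, which could leave bound probe in the supernatant and mimic a negative result. Ultracentrifugation with a recovery check covers that, while muramic acid normalization and the dilution series make thick and thin walls reasonably comparable. Scattering by resuspended pellets could distort fluorescence, but the blanks reveal background, and supernatant depletion provides a second reading.

I also wonder about the buffer. LysM binding does not require a metal ion, and neither does GFP fluorescence, so EDTA should be harmless. GFP is bright at pH 7.4. The AcmA domain is basic and might stick to negatively charged sacculi nonspecifically, but salt and BSA should limit sticking, and the binding-site mutant tests whether the signal depends on real recognition. Gel filtration and probe-only tubes address aggregates that would pellet by themselves, while GFP alone covers the tag. A weak interaction might escape detection at these concentrations, but the wording "not detectably bound" allows for that.

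I consider the remaining risk of a misleading result low, and I am fairly confident in that judgment because each plausible artifact is either removed or made visible by a control. I would go ahead as planned.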